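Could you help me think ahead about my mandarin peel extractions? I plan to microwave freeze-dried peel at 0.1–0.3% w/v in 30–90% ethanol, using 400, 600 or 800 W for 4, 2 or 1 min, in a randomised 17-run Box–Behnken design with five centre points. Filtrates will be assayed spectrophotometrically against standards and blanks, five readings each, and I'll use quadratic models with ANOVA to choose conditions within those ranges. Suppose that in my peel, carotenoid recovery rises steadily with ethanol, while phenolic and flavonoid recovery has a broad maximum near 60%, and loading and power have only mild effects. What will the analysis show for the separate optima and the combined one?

Starting at the peel, you have only 1–3 mg per mL, so solvent capacity should be ample and what stays behind depends mainly on polarity. Carotenoids, especially their esters, remain in the solids in watery ethanol, while phenolic glycosides favour a mixture. Wall-bound phenolics stay on the filter throughout. Express the results per gram of dry peel, or loading will appear important simply because you added more.

During heating, pigments can oxidise and ethanol can boil off, concentrating the filtrate and changing its composition. Your settings deliver nominally 96, 72 and 48 kJ, so the power factor really represents a power and time pair. Severe degradation would show as a strong effect of that factor, which you have supposed is mild. Cooling and making up to volume before filtration deals with the concentration error, and clear filtrates with solvent-matched blanks should then preserve the trends in the assays, as standard equivalents.

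At the last step, could a quadratic from 17 runs misplace the optimum? It would take a sharp peak, a threshold or strong complex interactions between your three levels. A steady rise and a broad hump near the centre are shapes a quadratic handles well. Ten coefficients leave seven residual degrees of freedom, three for lack of fit and four for pure error, and missing a broad maximum by a few percentage points of ethanol costs little yield.

Expect a dominant positive linear ethanol term for carotenoids, with the best setting at 90%, the edge of your range. Phenolics and flavonoids should show negative quadratic ethanol terms and optima near 60%. Loading and power will have shallow, loosely determined optima. The combined optimum will be a compromise, roughly 70–80% ethanol with equal weighting, giving somewhat less of each than its separate best and moving towards 90% if you favour carotenoids. Your design suits that choice, and an extraction at the selected setting will confirm the predicted yields.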